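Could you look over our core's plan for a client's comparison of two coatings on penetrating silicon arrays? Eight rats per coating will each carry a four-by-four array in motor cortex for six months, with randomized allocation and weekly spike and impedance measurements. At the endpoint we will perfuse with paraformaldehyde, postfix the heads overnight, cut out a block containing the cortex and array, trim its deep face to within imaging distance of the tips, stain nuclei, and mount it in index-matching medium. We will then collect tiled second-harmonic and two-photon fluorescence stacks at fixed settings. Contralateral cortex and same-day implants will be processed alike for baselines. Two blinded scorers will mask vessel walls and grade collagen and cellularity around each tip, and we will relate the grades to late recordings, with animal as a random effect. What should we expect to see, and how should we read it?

Expect a variable rim of densely packed nuclei around the chronic tips, with fibrillar collagen at some and little or none at others. Contralateral cortex should give second-harmonic signal mainly from vessels and meninges, while same-day implants should show displaced tissue and bleeding without a capsule. Higher grades will probably accompany poorer spike yield, though I would expect a looser relationship with impedance.

The main risk in this kind of comparison is that scar tissue leaves with the device, making the more adhesive coating look cleaner. Your arrays stay in the tissue from fixation through imaging, so that material remains where you will score it. Approaching from the deep face also keeps the silicon base out of the light path and gives the stain and mounting medium a short route to the tips. Signal from silicon or coating, and gaps caused by processing, should show up in the same-day implants, while masking deals with normal vascular collagen.

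Some limits remain on interpretation. Collagen growing down from the meninges may collect under the base and lift an array without ever reaching its tips. A glial scar produces little second-harmonic signal, and a nuclear stain cannot reliably separate neurons from inflammatory cells. A silent electrode with a collagen-free tip is therefore quite plausible and would not mean that the imaging failed or that the tissue is healthy.

I would run the plan as written. Read lower grades together with better late recordings as evidence that a coating reduces the local response in a way associated with function, without claiming causation. Judge the coating effect by its confidence interval, remembering that the replication is eight rats per group. If recordings differ but grades do not, conclude that collagen and cellularity at the tips, as graded, do not account for the difference.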